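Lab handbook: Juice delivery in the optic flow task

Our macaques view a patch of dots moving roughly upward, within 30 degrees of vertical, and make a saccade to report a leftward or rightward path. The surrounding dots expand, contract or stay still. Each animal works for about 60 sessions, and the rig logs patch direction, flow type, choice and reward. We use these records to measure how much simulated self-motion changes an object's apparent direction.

These choices arise from perception plus criteria learned through reward. Even with ambiguous trials rewarded randomly, always or never, lopsided errors elsewhere teach monkeys to counteract the illusion.

1. Interleave static trials, fixing their perceptual shift at zero, to isolate decision bias.
2. After each trial, jointly refit cumulative Gaussians with midpoints P_c + D: each flow's perceptual shift plus one shared decision bias. Use priors from earlier sessions to prevent swings.
3. Reward "right" above the estimated P_c and "left" below, so compensating gains nothing. Omit D, so favoring one side loses juice.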